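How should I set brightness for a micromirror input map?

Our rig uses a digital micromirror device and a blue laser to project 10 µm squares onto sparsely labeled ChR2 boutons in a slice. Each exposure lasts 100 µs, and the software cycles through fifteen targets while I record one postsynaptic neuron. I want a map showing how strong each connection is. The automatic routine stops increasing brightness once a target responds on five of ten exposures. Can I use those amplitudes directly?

Best answer: Keep increasing brightness at each target until both the size of its successes and its failure rate level off, then map the amplitude found there. Micromirrors still illuminate the bouton directly. At your routine's stopping point, release may be sluggish, irregular and about one vesicle in size, making connections look two to three times too weak.

Program an ascending series that begins below threshold, with 80–100 exposures per level, and score at least the following 10 ms. Examine failures, success amplitude, delay and the SD of delay separately. Store a separate working energy for every square, choosing the lowest plateau value with short, consistent delays. Flag any target whose amplitude climbs again afterward, since another fiber may have joined.

Selectivity should come from the small square. At its working energy, slide each one sideways in 2 µm steps and confirm that the response is lost within about one width. Also test TTX block, and compare with miniature and electrical events.

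Support for this behavior is narrow and results conflict, so run a few complete curves before automating.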